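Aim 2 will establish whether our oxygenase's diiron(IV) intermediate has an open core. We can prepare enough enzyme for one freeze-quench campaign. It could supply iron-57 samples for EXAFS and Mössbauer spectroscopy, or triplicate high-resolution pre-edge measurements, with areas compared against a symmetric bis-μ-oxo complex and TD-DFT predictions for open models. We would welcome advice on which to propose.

The second design treats agreement in one property as identification. That fails wherever a rival shares the property, and it usually fails in favour of the author's hypothesis. In brain extracts, for instance, full-length amyloid precursor protein migrates so near the secreted form that a band containing both can be reported as secreted.

Your rival is a closed core with short bridging bonds to one iron and long ones to the other. It could agree beautifully with your open-core predictions, in triplicate, and you would publish the wrong topology.

Please propose the first design. Calculations allow such a closed core roughly four times the area of a symmetric one without any terminal oxo, although they don't say how common it is. State your criteria in advance: Fe–Fe near 2.8–3.0 Å for closed, and 3.2 Å upwards for open. Simulate each candidate's Mössbauer spectrum from both calculated isomer shifts and the measured quadrupole splitting. A single narrow doublet would weigh against the distorted closed core, whereas two doublets wouldn't prove it. Commit to a structure only if it satisfies both experiments.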